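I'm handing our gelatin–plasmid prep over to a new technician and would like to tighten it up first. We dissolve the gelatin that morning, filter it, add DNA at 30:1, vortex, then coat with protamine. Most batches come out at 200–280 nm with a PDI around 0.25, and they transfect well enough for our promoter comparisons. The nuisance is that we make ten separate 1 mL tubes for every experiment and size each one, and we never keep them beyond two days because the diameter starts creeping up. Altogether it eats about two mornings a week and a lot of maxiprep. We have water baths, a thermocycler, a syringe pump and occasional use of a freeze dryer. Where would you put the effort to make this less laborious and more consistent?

I'd put the effort into making one large batch, stabilising it by heat cycling and storing it in single-use aliquots. Your size and PDI are reasonable and the particles do their job, so leave the ratios alone.

- Start by pooling. Combine the ten tubes for each plasmid and size the pool once, which saves time immediately and averages out mixing differences.
- Before coating, run four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, using the thermocycler or a bath and ice. The creep may be protamine displacing gelatin, and cycling is thought to gel the core against this. It could give you a few weeks at 4 °C, but confirm with your gelatin by checking size and transfection weekly beside an uncycled portion.
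- If that fails or you need longer storage, split a batch into fresh, snap-frozen and freeze-dried portions, trying 5% and 10% w/v trehalose or sucrose. Compare size and transfection after one week and one month. If aliquots kept at −80 °C and thawed quickly perform well, skip the dryer. Otherwise, store dried vials sealed with desiccant and reconstitute to the original volume.
- Then scale up with the pump. Feed equal volumes of gelatin and DNA into a T-junction, starting around 5 mL/min per stream at your current final concentrations, and add protamine in a second pass after cycling. If the pump takes only one syringe, infuse DNA into stirred gelatin at a fixed rate. Compare three batches with the hand method before switching, and stay with pooling if it is no better.
- Check how much you need. Transfect with a half and a quarter of the usual dose, since promoter comparisons only need a reliable signal in the linear range. Sizing in a low-volume cuvette also saves plasmid.

For the handover, put numbers on everything now done by feel: gelatin dissolution (for example, 55 °C for 30 minutes), pH, addition order, vortex time and the wait before protamine. Filter the gelatin warm, because cooling increases losses on the membrane. Then bring both solutions to 37 °C, since type A gelatin mixed hot can give much larger, less uniform particles. Set acceptance limits from your own records, such as 200 to 280 nm and a PDI below 0.3, and have the technician make three batches alongside you.

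Prepare and store all constructs in a comparison together, with a normalising reporter mixed into the DNA, so that batch differences don't masquerade as promoter effects.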